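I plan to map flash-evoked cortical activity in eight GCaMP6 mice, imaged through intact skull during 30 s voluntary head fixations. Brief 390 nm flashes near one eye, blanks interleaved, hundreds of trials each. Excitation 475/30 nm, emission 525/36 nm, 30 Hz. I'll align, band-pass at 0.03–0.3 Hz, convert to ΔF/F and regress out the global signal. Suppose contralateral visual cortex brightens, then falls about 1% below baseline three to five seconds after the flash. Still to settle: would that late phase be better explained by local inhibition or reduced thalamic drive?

A dip of about 1% at three to five seconds has the size and timing of the vascular response. Activity dilates local vessels, and the extra haemoglobin absorbs both the 475 nm excitation and the 525 nm emission, so fluorescence can fall below baseline with no fall in calcium.

Nothing in this pipeline removes that. The response lies inside the 0.03–0.3 Hz band, is absent from blanks, and is locked to the flash, so averaging preserves it. Being local, it also survives global signal regression. The filter itself may add an undershoot.

I therefore can't assign the late phase to either inhibition or reduced thalamic drive. Increased blood volume is the likelier explanation, although the early brightening should be mostly calcium.

I'll interleave green reflectance frames near 530 nm to correct for absorption, inspect unfiltered averages, and run GFP mice through the same protocol. If a dip survives correction, electrical recordings in visual cortex and the lateral geniculate nucleus would be the next step in separating the neural explanations.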